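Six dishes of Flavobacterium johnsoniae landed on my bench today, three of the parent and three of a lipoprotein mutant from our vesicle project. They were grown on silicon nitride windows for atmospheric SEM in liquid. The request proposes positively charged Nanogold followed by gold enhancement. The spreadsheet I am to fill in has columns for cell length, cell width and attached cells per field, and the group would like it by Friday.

Is gold enough for this job? It falls short when released vesicles have to be counted, because they stay indistinct, probably from carrying too little metal. That is when I would follow it with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead. But every column in this spreadsheet concerns whole cells, and enhanced gold outlines those clearly. The proposed preparation is right, and I have no reason to add an overnight stain.

I'll fix in the hood for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4. After rinsing, I'll label with 6 µM positively charged 1.4 nm Nanogold for 20 minutes, wash in distilled water, enhance for 10 minutes and wash again. Then I'll cover the cells with about 10 mg/mL glucose and image at 30 kV.

I'll choose fields the same way on all six dishes, measure cells lying flat against the film, and summarize each dish separately before comparing strains. Friday should be comfortable.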